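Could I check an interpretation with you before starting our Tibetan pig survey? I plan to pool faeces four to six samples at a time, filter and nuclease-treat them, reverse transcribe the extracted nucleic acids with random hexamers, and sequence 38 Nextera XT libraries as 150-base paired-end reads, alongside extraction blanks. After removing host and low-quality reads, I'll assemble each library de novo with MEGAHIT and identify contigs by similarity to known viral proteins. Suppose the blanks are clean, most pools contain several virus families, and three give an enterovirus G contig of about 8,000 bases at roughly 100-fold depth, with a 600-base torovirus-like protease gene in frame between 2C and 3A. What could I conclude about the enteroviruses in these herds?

With pooled faeces, I would first ask whether MEGAHIT could have stitched an enterovirus to a co-occurring torovirus. Such joins generally need shared sequence at least a k-mer long, which these distant families are unlikely to offer. An artefact would also need two joins, preserve the reading frame, land at a polyprotein cleavage boundary and recur in three separate assemblies. Sporadic library chimeras would hardly do that at 100-fold depth. Enterovirus G carrying a torovirus-like papain-like protease at 2C/3A is also a recognised natural form.

Pooling could more plausibly blend closely related enterovirus G strains. That would limit claims about exact haplotypes, or which capsid type carries the insert, but would not create the insertion.

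You could conclude that recombinant enterovirus G carrying this gene is present in the sampled herds, in at least three pools. Map the reads back to document even coverage and reads spanning both junctions, and look for direct 2C/3A reads indicating coexisting insert-free virus. Flanking RT-PCR on individual samples would identify the positive pigs. The result would not establish animal-level prevalence, a role in disease, or that the recombination arose in these herds.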